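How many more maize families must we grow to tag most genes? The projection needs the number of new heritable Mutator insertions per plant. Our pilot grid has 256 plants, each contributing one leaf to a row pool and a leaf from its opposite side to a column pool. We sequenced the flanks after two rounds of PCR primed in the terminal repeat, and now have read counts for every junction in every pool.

Counting only abundant, two-ended sites would underestimate the rate and inflate the planting. A junction with relative efficiency e yields e^n after n cycles, so 0.9 over 40 cycles leaves about 1.5%. Each end has its own e, and either can vanish. But e follows the junction into both pools, so even weak recovery repeats. Somatic insertions should reach only one leaf. Therefore, sum both ends, normalize for pool depth, and count sites above background in exactly one row and one column, however weak or one-ended. Check inheritance in progeny, then divide by 256.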